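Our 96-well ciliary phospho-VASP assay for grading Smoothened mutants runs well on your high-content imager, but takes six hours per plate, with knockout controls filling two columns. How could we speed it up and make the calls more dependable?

I'd start by imaging less, assuming acquisition takes most of those six hours. Time one well to see whether focusing, stacks or exposures dominate. Try a 40x water objective if available, 2x2 binning, hardware autofocus and three to five planes about 1 µm apart. Stop at roughly 100 to 150 cilia per well, and run analysis offline. Subsample an existing plate first to find how few fields and planes preserve your calls.

Cut the knockouts to four to six wells scattered across the plate, since edge columns confound controls with position. Use the freed wells for wild-type rescue with and without SAG, A635S as a mutant with weakened suppression, and forskolin and H89 controls.

For dependable calls, segment on the ciliary marker, subtract local background and take each well's median. Compare mutants within a matched SMO expression window, and report ciliary SMO separately to distinguish trafficking from signalling defects. Scale each SAG response between knockout and wild type on the same plate, keeping vehicle values visible to catch constitutive mutants. Use triplicate wells on three independent days, with thresholds fixed beforehand and an indeterminate category.

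Measure Gli1 mRNA before calling a mutant functional, and report both readouts, since W622A/R632A/R633A can suppress this reporter without inducing Gli1. That may not hold in every system, so check it and A635S in your cells before relying on either as a control.

Validate by imaging one plate both ways. If weak mutants change grade, use the fast protocol for everything and reimage only borderline wells in full. If the six hours is mostly staining, batch plates with an overnight primary.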